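A kidney researcher would naturally assume that dye injected beneath the organ's capsule reaches all the nearby tubules. Yet the collecting ducts stay almost unlabelled, probably through poor access, and so appear unresponsive when their calcium signals are recorded.

Likewise, an antibiotic can seem useless against bacteria in catheter pieces implanted under rodent skin, probably because tissue plugs the tubes. In each case, the experimenter risks blaming biology for an undelivered dose.

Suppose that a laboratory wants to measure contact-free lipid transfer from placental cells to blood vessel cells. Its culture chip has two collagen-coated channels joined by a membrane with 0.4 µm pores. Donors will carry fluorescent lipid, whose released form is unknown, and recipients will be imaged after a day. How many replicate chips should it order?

Every replicate would contain the same obstruction, and repetition cannot restore what an obstruction removes. Like the catheter's plug, the membrane might keep out the active material, here large vesicles or droplets. The laboratory could buy a very precise underestimate.

Culture inserts with these pores can miss lipid transfer from neutrophils that their conditioned medium reveals, possibly because of carrier size. Whether the chip does so needs a pilot before any bulk order. Alongside a few chips, give recipients unfiltered 24-hour donor medium, cleared of cells at 300 × g for five minutes with floating lipid retained. If only that works, suspect large carriers and base the replicate calculation on the medium assay. Keep both routes in the final study.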